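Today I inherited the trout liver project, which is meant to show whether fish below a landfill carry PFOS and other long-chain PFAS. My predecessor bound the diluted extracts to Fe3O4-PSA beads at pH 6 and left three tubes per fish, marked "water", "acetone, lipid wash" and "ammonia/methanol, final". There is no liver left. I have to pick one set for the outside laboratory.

The label "final" tempts me, but it assumes that these beads act like a weak anion-exchange cartridge. Acetone needs no base and only about 30 seconds to elute long-chain PFAS from them, so the last tube probably holds a mere residue. I will choose the "lipid wash" and pack it in polypropylene with no fluoropolymer liners. Because the evidence is narrow and comes from milk, I will first measure every fraction from spiked shop-bought trout liver, adding labelled standards after elution. Meanwhile, I will discard nothing.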